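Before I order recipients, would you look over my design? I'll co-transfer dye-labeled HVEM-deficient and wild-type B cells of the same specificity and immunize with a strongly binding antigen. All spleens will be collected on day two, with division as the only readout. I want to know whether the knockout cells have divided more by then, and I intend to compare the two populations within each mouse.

Your paired comparison suits this experiment. The concern with these mixes arises by day three, when the wild-type partners divide less than usual and can account for most of the gap. At that point you would need parallel wild-type:wild-type recipients, and a separate comparison for each population, to learn which side had moved. You are collecting everything on day two, when the partners still divide normally, so they are a fair baseline.

Label both preparations the same way, check the input ratio, and give every recipient the same cell dose and immunization. Locate the undivided peak with an unstimulated sample and use the same division gates for both genotypes.

In each spleen, calculate the fraction of knockout cells that have divided and subtract the fraction of wild-type cells that have done so. Average these differences and give a confidence interval, counting each mouse once and treating repeat experiments as blocks. State the result as applying to day two.

Order the recipients you planned for, and use the within-mouse analysis.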